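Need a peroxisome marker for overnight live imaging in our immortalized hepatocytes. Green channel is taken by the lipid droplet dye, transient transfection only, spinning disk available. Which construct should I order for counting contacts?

Order mScarlet-I with a C-terminal peroxisomal targeting signal (PTS1), available through Addgene. It is bright, monomeric and well suited to the 561 nm laser. Because it goes into the matrix, it is also less likely to disturb contacts than an overexpressed membrane protein.

For the first run, I'd do the following:

- Transfect about 0.25 to 0.5 µg per 35 mm glass-bottom dish and start imaging 24 to 48 hours later, once import has cleared the cytosol. Choose moderately dim cells with crisp spots.
- Use a 60x or 100x high NA objective, focus lock, 37 °C and humidified CO2, allowing an hour for the stage to settle.
- Start with low laser power, 50 to 150 ms exposures and z steps of 0.3 to 0.4 µm. Take both colours sequentially at each plane, since peroxisomes can move between whole stacks.
- Collect a stack every 10 to 15 minutes for contact counts. For contact duration, add short bursts at one frame every 1 to 2 seconds.

If bleaching is limiting, HaloTag-PTS1 with JF646 or JFX650 at around 100 nM is the best alternative. It is also the better choice if your droplet dye appears in the red channel, as BODIPY 493/503 can after repeated illumination. Run a dye-only dish through the full protocol first, because that artefact looks just like contacts. Choose a membrane marker such as tagged PMP34 only if you need to see membrane extensions, and keep expression low to avoid clustering.

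Score contacts in 3D as the fraction of peroxisomes within a fixed distance of a droplet surface, say 200 to 300 nm, after aligning the channels with multicolour beads. At this resolution you are measuring proximity, so compare against randomized peroxisome positions within the cytoplasm. Otherwise, droplets that simply grow overnight will appear to gain contacts.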